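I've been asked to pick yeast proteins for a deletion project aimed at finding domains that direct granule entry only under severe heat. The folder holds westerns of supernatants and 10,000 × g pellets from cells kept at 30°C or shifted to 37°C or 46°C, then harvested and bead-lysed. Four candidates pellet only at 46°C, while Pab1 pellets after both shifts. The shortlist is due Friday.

Before choosing, I need to know whether those four really stay dispersed at 37°C. Mild-heat associations can fall apart during lysis even while Pab1 pellets, so we could end up mapping stability instead of entry. I'll split each culture as stress ends and process half natively. The rest gets 1% formaldehyde for 1 hour on ice, then 0.1 M glycine, before lysis. Any candidate whose fixed pellet-to-supernatant ratio at 37°C exceeds the fixed 30°C control, with Pyk1 still soluble, comes off the shortlist. Evidence for this recovery is thin, so I'll count foci too.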